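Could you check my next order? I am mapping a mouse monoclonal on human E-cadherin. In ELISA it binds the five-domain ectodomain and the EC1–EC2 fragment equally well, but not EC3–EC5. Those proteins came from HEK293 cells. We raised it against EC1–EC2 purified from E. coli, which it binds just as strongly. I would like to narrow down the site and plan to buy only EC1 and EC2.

Go ahead with those two. Domains inside a negative fragment need testing when the epitope could be hidden there, as can happen with glycan-reactive antibodies. Yours was raised against bacterial EC1–EC2 and binds that unglycosylated protein fully, which establishes a protein epitope in that region. Glycan knockouts and the other three domains are unnecessary.

Titrate against EC1 and EC2 beside EC1–EC2, using calcium-containing buffer and coating controls. Mutate surface residues in whichever binds, or examine their junction if neither does. Then verify the important substitutions in the full ectodomain.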